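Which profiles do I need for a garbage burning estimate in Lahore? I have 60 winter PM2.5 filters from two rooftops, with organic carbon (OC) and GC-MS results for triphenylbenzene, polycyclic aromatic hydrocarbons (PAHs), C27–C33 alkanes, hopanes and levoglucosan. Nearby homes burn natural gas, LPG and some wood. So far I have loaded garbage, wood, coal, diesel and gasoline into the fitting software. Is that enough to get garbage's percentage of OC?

Load natural gas too, and keep it in your headline run. It can represent LPG as well.

It looks dispensable because it has no exclusive marker and may contribute just a percent or two of OC. Yet it can account for much of your benzo[ghi]perylene. Without it, the software makes up the shortage using sources with far less PAH per unit of carbon. Garbage can come out around 50% higher, and coal may rise too. Triphenylbenzene won't prevent this, since it gets only one weighted vote among all those PAHs and alkanes.

After running all six profiles, look at the modified pseudo-inverse normalized matrix to see which compounds really control garbage. Then delete gas, leave every other setting alone, and tabulate both solutions. Expect similar R² and χ² even if the contributions differ substantially. Calculated triphenylbenzene above the measured value hints that garbage is covering for something else. Don't favor the five-profile run for explaining more OC, because misassignment does that too.

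The 50% is a rough guide from sparse evidence, so quote the spread your own filters give.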